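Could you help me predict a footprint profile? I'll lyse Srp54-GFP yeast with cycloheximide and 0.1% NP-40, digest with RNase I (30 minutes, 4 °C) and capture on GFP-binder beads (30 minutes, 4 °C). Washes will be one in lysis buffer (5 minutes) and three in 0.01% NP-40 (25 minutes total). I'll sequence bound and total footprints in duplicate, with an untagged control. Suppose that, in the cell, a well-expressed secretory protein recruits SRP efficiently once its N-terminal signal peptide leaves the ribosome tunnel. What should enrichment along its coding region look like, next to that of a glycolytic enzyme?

Your complexes spend about 90 minutes in digestion, capture and washing without crosslinking, so the question is whether SRP stays attached. It should stay well enough. SRP binds tightly to a ribosome displaying a good signal peptide, cycloheximide holds the nascent chain in place, and your conditions are cold and mild. Some loss would lower the peak without shifting where it begins, while the washes preferentially remove SRP that was only sampling ribosomes.

For the secretory protein, expect bound-to-total enrichment near baseline over the first 40 or so codons, then a sharp rise at roughly codons 50 to 70. That offset reflects a signal peptide of about 20 residues plus the 30 to 40 residues inside the tunnel. Enrichment should form a broad peak or shoulder, tapering downstream as ribosomes are handed to the translocon.

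The glycolytic enzyme should give a low, essentially flat ratio, even though its abundance will supply plenty of raw reads. The secretory peak should appear in both replicates and be absent from the untagged control.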